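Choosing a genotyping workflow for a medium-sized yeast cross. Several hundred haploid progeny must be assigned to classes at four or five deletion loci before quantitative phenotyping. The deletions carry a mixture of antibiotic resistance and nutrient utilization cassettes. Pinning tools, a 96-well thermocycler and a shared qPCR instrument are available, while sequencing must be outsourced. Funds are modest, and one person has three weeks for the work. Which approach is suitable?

Score the markers by replica pinning, and use colony PCR to verify the calls. Several hundred progeny fit on a handful of 96-position plates, whereas PCR at every locus would take well over a thousand reactions.

In the first week, array purified colonies in YPD with parental controls and blank wells, and freeze a copy in 15% glycerol. Pin onto each selective medium, finishing with YPD to confirm transfer, and photograph after two and three days. Nutrient markers are the most error-prone because carryover and cross-feeding support background growth, so pin these from a tenfold to hundredfold dilution in water. If G418 is used in synthetic medium, replace ammonium sulfate with glutamate.

In the second week, test all ambiguous isolates and about 24 random ones at every locus. Use three primers per reaction, one flanking, one in the native gene and one in the cassette, arranged so that each allele gives a distinct band. If a marker shows errors, type that locus by PCR in all progeny. If one cassette is dsdAMX, do this for its locus from the outset, unless your plates have already matched PCR across these genotypes. D-serine calls can be wrong often enough to shrink estimated effects even when controls and segregation ratios look normal, and a small sample can miss this. This leaves the third week for repeats and rearraying.

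Melt-curve genotyping on the qPCR instrument is a good substitute for gels when two deletions share a marker or a whole locus needs retyping. Outsourced sequencing is worth its cost and delay only if background variants or aneuploidy also matter.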